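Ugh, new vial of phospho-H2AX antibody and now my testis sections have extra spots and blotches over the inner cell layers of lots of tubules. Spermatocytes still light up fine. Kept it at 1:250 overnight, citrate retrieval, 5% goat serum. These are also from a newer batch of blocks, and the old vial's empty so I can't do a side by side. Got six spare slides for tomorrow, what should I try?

My bet is that the new vial is effectively stronger or contains aggregates, so spin it and titrate. Next likeliest is different fixation in the new blocks, which can leave residual bodies near the lumen sticky or autofluorescent. Some signal could also be real, since elongating spermatids normally have γH2AX. In mice, the antibody may also cross-react with spermatid acrosomes, though this is unconfirmed and doesn't show up everywhere.

Spin at about 12,000 g for ten minutes at 4°C and pipette from the top. Keep retrieval and imaging constant, and run:

1. A new block at 1:250, to test spinning alone.
2. A new block at 1:500.
3. A new block at 1:1000.
4. A new block without primary.
5. An old block at 1:250, to compare with your old images.
6. An old block at 1:1000.

If you have no old tissue, use the last two for 1:2000 and for 1:500 with 10% serum and longer washes.

If slide 1 is clean, it was probably aggregates. If dilution clears the blotches while sex bodies stay bright, keep that dilution. Blotches without primary implicate the tissue or detection reagents, so try fresh secondary and, for fluorescence, an autofluorescence quencher. A clean slide 5 with a blotchy slide 1 points to the blocks, so check their fixation history. If both batches stay blotchy only with primary, request another lot.

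Look at today's slides first, though. Signal inside elongating nuclei at stages IX to XII is probably genuine. If dots or caps hug one side of spermatid nuclei, add the acrosome marker PNA (fluorescent, about 5 µg/mL) to slide 1. Signal that follows it in single confocal planes suggests cross-reactivity, so exclude that from scoring.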